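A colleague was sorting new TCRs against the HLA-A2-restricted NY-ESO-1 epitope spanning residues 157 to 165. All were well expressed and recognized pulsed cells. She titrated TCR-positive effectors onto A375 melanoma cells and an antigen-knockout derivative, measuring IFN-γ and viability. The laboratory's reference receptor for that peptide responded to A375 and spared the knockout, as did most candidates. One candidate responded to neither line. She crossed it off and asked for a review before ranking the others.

A negative coculture becomes informative once the target has specifically activated some TCR against the same epitope. Antigen expression alone cannot provide that assurance. With hepatitis B S172, for example, useful receptors can miss an antigen-positive line, possibly because of low antigen, modest avidity or cell background. When an entire specificity is silent, or the only working control recognizes another peptide, rejection should wait for targets with more antigen and a different background.

Her reference receptor recognizes the very peptide her candidates do, and its response disappears with the knockout. A375 is therefore validated for this epitope, as the responding candidates also show. The failed receptor was expressed, worked on pulsed cells and was properly titrated. Her decision stands, and she need not build another target to defend it.

She should now rank the remaining receptors by functional sensitivity, adding purified, transduced CD4 cells to assess coreceptor independence. She can then confirm the leaders on tumor cells representative of the intended use.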